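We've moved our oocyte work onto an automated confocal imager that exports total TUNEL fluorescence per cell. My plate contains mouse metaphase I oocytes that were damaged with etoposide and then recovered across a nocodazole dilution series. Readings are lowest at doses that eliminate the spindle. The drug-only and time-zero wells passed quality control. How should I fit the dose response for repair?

Hold off on fitting, because your lowest readings probably undercount breaks. Damage plus spindle loss disorganises bivalents during recovery, apparently obstructing labelling whichever instrument takes the picture. Your quality control wells lack either the damage or the recovery, so they can pass regardless.

Make spreads from recovered oocytes at each dose and score the proportion of cruciform bivalents. Wherever it differs from vehicle, stop treating fluorescence as a measure of repair. Build the curve from comet measurements, using (recovered − undamaged)/(freshly damaged − undamaged), and credit a dose with improving repair only if that fraction falls below vehicle's.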